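A hasty reader of recordings from young cerebellar cultures might reject a working knockdown of the protein DPP6. Its electrical effect is much larger at two weeks, probably because the neurons have matured. Any slowly developing effect can pass for no effect when measured early.

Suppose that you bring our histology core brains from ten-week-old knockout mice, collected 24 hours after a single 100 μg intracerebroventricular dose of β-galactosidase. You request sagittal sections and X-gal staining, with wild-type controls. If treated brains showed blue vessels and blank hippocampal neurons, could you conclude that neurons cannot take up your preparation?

This too would be one early look at a gradual process. Your blank neurons correspond to the young cultures, and you risk discarding good enzyme. Maturation is unlikely to be the issue here. Slow transport through tissue may be, but that is untested.

You could not conclude that uptake failed. Even with successful delivery, staining is mainly perivascular at 24 hours, and 48 hours is the earliest time known to reveal hippocampal neurons. Please keep the dose and send us brains collected at 48 hours, along with untreated knockouts. Because timing evidence is sparse, add a 72–96 hour group if you can. We will score neuronal layers, including CA3, apart from vessels.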